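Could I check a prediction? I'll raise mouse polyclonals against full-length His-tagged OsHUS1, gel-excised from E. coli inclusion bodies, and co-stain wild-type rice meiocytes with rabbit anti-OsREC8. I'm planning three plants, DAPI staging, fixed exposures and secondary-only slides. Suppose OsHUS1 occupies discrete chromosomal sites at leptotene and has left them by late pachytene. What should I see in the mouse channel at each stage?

The mouse channel reports wherever anti-mouse secondary is retained, plus autofluorescence and any bleed-through. A gel-excised antigen is denatured, so some antibodies will recognise epitopes buried in native OsHUS1. Losing the signal would require nearly all epitopes to be hidden, which is unlikely for a polyclonal against the full-length protein on fixed chromosomes.

Antibodies against the His tag or co-migrating bacterial proteins could add background. To mimic the prediction, however, they would have to recognise chromosomal foci that also disappear by late pachytene. Without OsHUS1, haze or stage-independent speckles are much more likely. Secondary-only slides do not test this, whereas mutant meiocytes would, if available.

Cross-detection of the rabbit antibody or its fluorophore would trace OsREC8 axes and persist through pachytene, making it easy to recognise. It should be slight with cross-adsorbed secondaries.

The expected result is therefore discrete mouse-channel foci at leptotene, on chromatin and on or near the thin OsREC8 threads. By late pachytene, the same exposure should show only background over the thick, paired chromosomes. Continued OsREC8 staining in those cells would show that the chromosomes remain preserved and accessible to antibody.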